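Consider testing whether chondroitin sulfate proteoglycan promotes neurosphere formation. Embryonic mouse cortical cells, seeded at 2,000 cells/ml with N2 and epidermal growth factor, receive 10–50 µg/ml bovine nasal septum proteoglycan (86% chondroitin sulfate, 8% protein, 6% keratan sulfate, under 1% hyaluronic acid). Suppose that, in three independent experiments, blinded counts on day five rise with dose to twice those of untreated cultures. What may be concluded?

Let's imagine that we announce that this proteoglycan promotes sphere formation and later prove wrong, despite clean, blinded counts. We would look first at the step between cells and counted spheres, because a count cannot tell us how each sphere arose. Proteoglycans can discourage attachment, so treatment might simply free cells to float and clump. However, 2,000 cells/ml is sparse, and serum-free cultures on an ordinary uncoated surface already favour floating growth. To explain a doubling, we would need about half the potential spheres in untreated wells to be lost to attachment, which should be obvious under the microscope, or clumping to be extensive. Some merging is likely, but merging established spheres lowers their number. This is an unlikely explanation for the whole effect.

Next we go back to the bottle, since untreated wells lack everything in the preparation, and an active impurity would also give a dose response. At the top dose we add under 0.5 µg/ml hyaluronic acid, about 3 µg/ml keratan sulfate and 4 µg/ml protein. The keratan sulfate and protein are largely parts of the cartilage proteoglycan itself, mainly aggrecan. That little hyaluronic acid is a weak candidate, and a trace growth factor would have to survive purification and double the yield in medium already supplying EGF. Neither is excluded, but the proteoglycan is the likelier cause.

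We can therefore conclude that this proteoglycan preparation promotes neurosphere formation in a dose-dependent way, up to about twofold under these conditions. The counts do not tell us whether it improves survival, proliferation or responsiveness to EGF, and they do not establish greater stem cell self-renewal. To assign the activity specifically to the chondroitin sulfate chains, we would next compare intact and chondroitinase ABC-digested material, with an enzyme-only control.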